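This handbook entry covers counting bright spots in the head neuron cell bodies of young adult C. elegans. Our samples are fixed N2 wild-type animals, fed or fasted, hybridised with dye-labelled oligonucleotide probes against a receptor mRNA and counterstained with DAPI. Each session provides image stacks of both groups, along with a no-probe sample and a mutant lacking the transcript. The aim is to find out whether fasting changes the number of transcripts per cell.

1. Confirm the label, because it determines the controls. In worms expressing mNeonGreen, the protein itself can form cell-body foci even at single copy, so puncta need a tag-only control and a swap to monomeric EYFP. These N2 animals express no fluorescent protein. That artefact cannot occur, and standard spot counting applies.

2. Check that stacks are unsaturated and share acquisition settings, so that intensities can be compared.

3. Set the detection threshold using the no-probe and mutant samples. They reveal autofluorescence and nonspecific probe binding, respectively.

4. Identify the neurons using DAPI and position, and outline them without knowing the feeding condition. This keeps expectations from shifting the boundaries.

5. Detect spots in three dimensions, so that a transcript spanning adjacent planes is counted once.

6. Record unusually bright nuclear spots separately, because they may be transcription sites holding several RNAs.

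7. Average counts per cell within each animal, then compare fed and fasted groups across independent preparations. Cells from one worm are not independent replicates.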